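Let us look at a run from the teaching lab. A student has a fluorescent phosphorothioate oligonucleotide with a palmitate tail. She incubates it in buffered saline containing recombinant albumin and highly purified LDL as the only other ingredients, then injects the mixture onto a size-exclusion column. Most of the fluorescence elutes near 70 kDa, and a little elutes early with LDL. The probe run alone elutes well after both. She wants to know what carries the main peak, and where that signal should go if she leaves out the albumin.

When should you distrust a peak at albumin's position? You should distrust it when the sample holds other proteins of that size. In plasma, the phosphorothioate backbone can bind proteins such as histidine-rich glycoprotein, which is scarce but binds tightly and elutes close to albumin. Take albumin out of plasma, and the peak may stay where it was.

But look at what went into her tube. She supplied only recombinant albumin and purified LDL. LDL is far too large to elute at 70 kDa, and her control puts the free probe somewhere else. There is no other candidate, so the ordinary reading is right, and the main peak is probe bound to albumin.

She can integrate the peaks, divide each area by the total, and report those fractions for this mixture. If she leaves out albumin, she should expect the 70 kDa peak to disappear. The probe will go to LDL as far as its affinity and capacity allow, and the rest will run free. She needs no search for another carrier.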